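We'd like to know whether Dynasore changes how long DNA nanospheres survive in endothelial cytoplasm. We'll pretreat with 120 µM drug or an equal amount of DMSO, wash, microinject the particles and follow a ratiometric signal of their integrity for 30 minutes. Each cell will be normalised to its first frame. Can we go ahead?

Solvent effects are the usual objection, and your matched DMSO answers it. An inhibitor followed by an intracellular readout does raise another question, since a drug that disturbs an earlier step can appear to act on a later one. When nanospheres are supplied in the medium, endocytosis inhibitor pretreatment reduces their binding to the surface, even through synthetic anchors. The smaller internal signal can then overstate how much entry was blocked.

For that to happen, particles must attach to the cell on their way in. Yours arrive through a needle, so there is no attachment step for the drug to weaken. Surface measurements would add nothing. Run it as written, and compare the decay curves between drug and vehicle.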